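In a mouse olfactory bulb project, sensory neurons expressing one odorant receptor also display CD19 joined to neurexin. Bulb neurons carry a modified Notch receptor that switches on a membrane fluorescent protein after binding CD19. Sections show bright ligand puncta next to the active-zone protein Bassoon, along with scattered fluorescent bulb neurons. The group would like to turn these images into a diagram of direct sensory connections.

Each fluorescent cell arises from background activation, ligand at a synapse, or ligand at some other contact. Targeting favors the synapse without necessarily emptying the remaining membrane. This probably explains why well-enriched neurexin ligands label non-partners in flies.

Write the expected labeled count as N = B + S + C for those three sources. Bassoon overlap does not measure C. Among known non-partners, however, S is zero, so C = N − B. Animals lacking the donor driver supply B.

The procedure follows from this. Express the receptor in mitral and tufted cells across many glomeruli, including those the donor axons pass. Count labeled cells whose dendritic tufts lie only in other glomeruli, subtract the matched control count, and reject ligands with an excess. Try synaptobrevin and syndecan fusions first. Verify that expected partners light up, since an inactive ligand also gives zero, and repeat after dose changes.

Those candidates rest on limited fly evidence, with mixed results across laboratories, so test them in mice yourself. Draw new connections as tentative pending electron microscopy or paired recordings.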